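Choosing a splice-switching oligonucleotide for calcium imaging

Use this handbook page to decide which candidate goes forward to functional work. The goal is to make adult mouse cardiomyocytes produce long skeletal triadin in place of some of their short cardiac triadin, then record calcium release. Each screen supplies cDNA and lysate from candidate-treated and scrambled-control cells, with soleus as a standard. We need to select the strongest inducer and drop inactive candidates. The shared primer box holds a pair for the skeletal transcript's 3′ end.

1. Do not rank with the stock pair. The internal Trdn-as promoter also makes a sense RNA that splices a new first exon onto the distal exons. This unquantified background could make an effective candidate look inactive.
2. Locate that promoter, the cardiac terminal exon and the sense restart in heart chromatin and stranded RNA-seq tracks, because exon numbering is inconsistent.
3. **Put the forward primer upstream of the promoter**, where the extra sense RNA has no sequence. Amplify from common sequence near exon 8 into skeletal exons near 9–10, omitting the cardiac end. Insist on a spliced product, since Trdn-as overlaps exon 8.
4. Calculate Q = E^(soleus Cq − cell Cq) for both pairs, with E as the fold amplification per cycle. A much higher stock-pair Q suggests internal initiation, which you can check by 5′ RACE.
5. Rank candidates by reference-normalized upstream Q relative to scrambled controls, because this tracks the intended splice.
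6. Confirm TRISK95 by western blot before imaging, because a candidate that induces TRISK51 could score equally well.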